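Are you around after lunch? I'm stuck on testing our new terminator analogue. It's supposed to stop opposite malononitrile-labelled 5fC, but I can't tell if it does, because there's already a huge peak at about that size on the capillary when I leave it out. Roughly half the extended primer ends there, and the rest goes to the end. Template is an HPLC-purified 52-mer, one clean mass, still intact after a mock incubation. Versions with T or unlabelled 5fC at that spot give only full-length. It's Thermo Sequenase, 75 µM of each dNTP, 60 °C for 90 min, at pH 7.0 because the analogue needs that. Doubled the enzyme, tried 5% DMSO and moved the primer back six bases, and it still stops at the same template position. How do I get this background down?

My best bet is that the polymerase is stalling after inserting A opposite the adduct. Although the adduct is known for reading as T, at pH 7.0 Thermo Sequenase inserts both A and G there, and carries on more readily after G. The stop follows the template position and needs the label, and your controls argue against broken template, secondary structure or too little enzyme.

I'd try these in order, initially without the analogue:

- Favour G insertion. Use 37.5 µM dATP and 150 µM dGTP, keep dCTP and dTTP at 75 µM, and allow two hours. Compare stalled with full-length product against your current mix. Some pausing may remain. If it's still strong, lower the dATP:dGTP ratio further, watching for new stops from dATP shortage.
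- Check the pH at 60 °C, because Tris set to 7.0 at room temperature falls to around 6.1. If that's your buffer, try MOPS adjusted to give 7.0 when hot, then recheck the analogue's selectivity. As a diagnostic, compare pH 7.0, 7.5 and your standard enzyme buffer.
- Change polymerase. Try KlenTaq or Vent (exo-), though you'll need to retest the ratio and confirm that each accepts your analogue.
- As a last resort, add 0.1 to 0.5 mM manganese chloride, which often helps bypass at the cost of fidelity.

Size the stall against a ddATP-terminated product from the T template, using the same labelled primer. A peak one base shorter points to failed insertion, so try more dGTP. A peak at about the same length fits stalling after insertion, and its mass will tell you whether that base is A. Both dATP and dGTP compete with your analogue, so hold them fixed and titrate it when you add it back.

You may also get your answer without removing the background. After the analogue reaction, clean up and chase with high dNTPs and fresh enzyme in its standard buffer. Stalled primers should extend, while terminated ones stay put. Run a no-analogue control alongside to confirm that the stall clears, plus a known analogue-terminated product to check that the block survives the chase. If the result is still ambiguous, LC-MS of the extended primer will show incorporation directly.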